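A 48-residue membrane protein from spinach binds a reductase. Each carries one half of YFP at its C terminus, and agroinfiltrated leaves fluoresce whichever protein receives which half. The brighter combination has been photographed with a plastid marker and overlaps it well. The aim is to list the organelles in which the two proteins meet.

Fluorescence in an organelle requires that both fusions arrive, associate and reassemble YFP. A dark organelle may therefore reflect failed delivery, even if the native proteins bind there.

Delivery depends on exposed targeting signals. This protein weighs about 5 kDa, so either nYFP (18 kDa) or cYFP (9 kDa) could block one route while leaving another open. Total brightness sums over compartments and cannot reveal the loss. It follows that both reciprocal pairings must be imaged against every candidate marker and scored separately. Three markers of one color require 2 × 3 = 6 mixes, plus controls.

Obstruction also depends on position, and both pairings occupy the same terminus. Their agreement would leave that variable untested, so the small protein must also be tagged at its other end.

Finally, abundance affects sorting and aggregation. Begin at a total OD600 near 0.3, observe after three days, and titrate.

Since any single configuration can hide a destination, list locations by configuration and check them by immunolocalization of untagged protein. This reasoning does not predict how often destinations are hidden.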